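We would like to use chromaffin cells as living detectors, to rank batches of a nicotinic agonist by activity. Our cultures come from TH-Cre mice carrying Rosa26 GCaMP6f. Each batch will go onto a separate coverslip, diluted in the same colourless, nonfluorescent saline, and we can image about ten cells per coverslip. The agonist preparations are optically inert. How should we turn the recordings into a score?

Interference from the test solutions is the obvious concern, but yours neither absorb nor fluoresce.

The catch is that each batch gets different detectors, which have a glow of their own. Such light is easily booked as the target's. In tissue-matrix gels, native fluorescence fades during crosslinking, possibly by oxidation, and makes the reaction look weaker than it is. Your cells' autofluorescence would instead sit in the baseline, probably compressing the fold change wherever GCaMP is sparse. A good batch landing on poorly labeled cells could be rejected.

Don't count on F/F0 to equalise those cells. TH-Cre expression is patchy even with Rosa26, and the faintest cells can score about sevenfold lower with normal kinetics. Record background-subtracted resting brightness at identical settings, plot peak F/F0 against it, and rank batches using comparably bright cells, reporting dim ones separately. When a low score comes from dim cells, suspect expression before the agonist or the cells' physiology. For routine testing, consider the more uniform Sox10-Cre driver.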